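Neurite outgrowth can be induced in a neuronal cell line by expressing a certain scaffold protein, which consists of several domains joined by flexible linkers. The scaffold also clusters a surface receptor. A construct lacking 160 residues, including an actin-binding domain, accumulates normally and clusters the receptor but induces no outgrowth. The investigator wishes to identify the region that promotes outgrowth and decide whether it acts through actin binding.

Divide the missing interval and both adjoining regions into consecutive deletions of about 10 to 25 residues, leave no gaps, and assay each. Subdivide any that impair outgrowth. The adjoining regions are crucial because a large excision can inactivate an element that it leaves intact. It can also mislocalize the protein. Neither normal accumulation nor receptor clustering excludes these effects. Their frequency is uncertain, and altered conformation is only a possible cause. For now, describe the original construct simply as inactive for outgrowth.

In parallel, prepare nested amino-terminal and carboxy-terminal truncations of a single isoform to define the minimal active fragment. Outgrowth from a fragment without the actin-binding domain shows that domain to be dispensable. Tag fragments before comparing potency, since they may lack the antibody's epitope.

Express results as (mutant − empty vector)/(wild type − empty vector), using cultures assayed together. Judge partial activity against variation among replicates.

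Interpret the two series jointly. An inactivating deletion within the original interval strengthens the initial assignment. When only a flanking deletion inactivates, and a fragment containing that flank suffices, assign outgrowth to the flank. When none inactivates, test further fragments to distinguish redundancy, spacing and folding.

A required segment may merely hold two domains apart. Substitute scrambled or unrelated residues of identical length, particularly in linkers. Preserved activity indicates a probable spacer, whereas loss suggests a sequence requirement. Do this even if every deletion across a linker fails. Score outgrowth and clustering independently, since one linker may serve them differently.

Consider partners last. Compare their binding sites with the mapped segment, and make several small mutations affecting different contacts, preferably confirming lost binding in the same cells. Outgrowth that persists without actin binding weighs against that interaction but leaves the true partner unknown.

The map is acceptable when the required segment lies within the minimal fragment and replacements have been tested. Check also that fragments do not act in normally unresponsive cells. Within tightly folded domains, prefer surface substitutions, because even short deletions may destroy the structure.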